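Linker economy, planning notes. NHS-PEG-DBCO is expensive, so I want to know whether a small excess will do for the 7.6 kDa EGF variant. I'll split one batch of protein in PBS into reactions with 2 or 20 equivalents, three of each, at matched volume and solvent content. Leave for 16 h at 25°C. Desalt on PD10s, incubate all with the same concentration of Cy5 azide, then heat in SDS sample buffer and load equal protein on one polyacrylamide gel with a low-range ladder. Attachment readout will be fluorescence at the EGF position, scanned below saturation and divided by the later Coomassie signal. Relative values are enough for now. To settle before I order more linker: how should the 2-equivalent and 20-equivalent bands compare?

Let's follow the NHS ester, which either finds an amine or hydrolyses. EGF offers few amines, and its lysine side chains are mostly protonated in PBS. At typical protein concentrations of tens of micromolar, much of the ester is lost to water. Sixteen hours lets that competition finish, so two equivalents will probably leave many sites unmodified, while twenty gets closer to saturation.

Could Cy5 azide simply stick to EGF and fake attachment? It would have to stay bound through heating in SDS and electrophoresis, in amounts rivalling covalent label. That is unlikely for this small protein, and free dye should separate on a suitable low-range gel. A lane without linker would cheaply confirm it.

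We might also carry excess linker through the PD10 and consume some azide. A short PEG linker should mostly be removed, so this matters little provided the dye is in excess over the total remaining DBCO. Dividing by Coomassie handles modest differences in loading.

So we should see fluorescence at the EGF position in both sets, with clearly more per unit protein at twenty equivalents. A few-fold difference is a reasonable rough expectation, generally below tenfold because sites run out, and smaller if the protein is concentrated. We can run this as planned and expect two equivalents to sacrifice some labelling. If the gap is too costly, five to ten equivalents or a more concentrated reaction is the next economy to try.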